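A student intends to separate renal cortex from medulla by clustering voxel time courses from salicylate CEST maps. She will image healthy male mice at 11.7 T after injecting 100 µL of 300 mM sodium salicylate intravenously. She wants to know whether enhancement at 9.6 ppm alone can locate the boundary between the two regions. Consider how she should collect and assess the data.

**1. Which change would most strengthen the data she clusters?**

She should substitute aspirin DL-lysine at the same volume and concentration. Sodium salicylate provides only around a third as much kidney contrast, leaving her clusters more exposed to noise. She should image at ±9.6 ppm for about 70 minutes (3 seconds, 6 µT), subtract baseline asymmetry, and smooth over about 20 images. The peak still comes at 30–40 minutes.

**2. Why does aspirin do better when it is silent until deacetylated?**

The cause is unknown. It might convert quickly and enter tissue more easily because it binds albumin less tightly. Alternatively, lysine might alter renal salicylate handling, pH or water relaxation. Either explanation leads to the same choice.

**3. How should she proceed?**

Stronger contrast does not guarantee that the regions separate, so she needs anatomical images as a check. She must also monitor for toxicity, since the safety of about 240 mg/kg of aspirin is uncertain. She should use aspirin DL-lysine and accept the boundary only if it matches the anatomy.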